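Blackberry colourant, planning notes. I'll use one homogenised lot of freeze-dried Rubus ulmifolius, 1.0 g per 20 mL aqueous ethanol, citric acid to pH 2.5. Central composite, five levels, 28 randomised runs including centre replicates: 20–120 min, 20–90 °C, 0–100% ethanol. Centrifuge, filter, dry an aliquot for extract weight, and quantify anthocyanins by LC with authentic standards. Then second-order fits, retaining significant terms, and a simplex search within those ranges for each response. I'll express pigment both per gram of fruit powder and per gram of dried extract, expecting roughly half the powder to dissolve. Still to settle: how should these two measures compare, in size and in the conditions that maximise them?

Acidified aqueous ethanol dissolves anthocyanins along with a much larger mass of sugars and acids. Pigment per gram of powder therefore measures recovery, while pigment per gram of extract measures colourant strength. The second equals the first divided by the mass yield, so at 0.5 g extract per gram of powder, an illustrative 5 mg/g powder becomes 10 mg/g extract. Added citric acid stays in the dried residue and counts towards its weight.

Could a quadratic mislead over ranges this wide? It may round off a plateau or misjudge the peak height somewhat, but extraction and thermal loss vary smoothly, five levels with centre replicates allow a lack-of-fit check, and the search stays within the tested ranges. The ratio between the measures also comes directly from each run's weighed yield, so it does not depend on the fit. The design can stand.

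Expect the per-extract figure to be higher in every run, and roughly double where half the powder dissolves. Both measures share the same pigment numerator, so their optima should lie fairly close, probably at intermediate ethanol and moderate heat, away from long holds near 90 °C. They will coincide if mass yield is nearly constant in that region. Otherwise, the per-extract optimum will shift towards conditions that dissolve less sugar, most likely higher ethanol. Report both, using per gram of powder for the best recovery and per gram of extract for the strongest colourant.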